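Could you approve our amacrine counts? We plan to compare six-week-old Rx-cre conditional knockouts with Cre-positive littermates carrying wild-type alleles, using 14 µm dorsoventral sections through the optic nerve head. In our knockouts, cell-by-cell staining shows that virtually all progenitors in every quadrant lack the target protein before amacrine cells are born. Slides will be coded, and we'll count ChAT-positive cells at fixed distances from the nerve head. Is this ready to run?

Most people would ask whether Cre itself harms the retina, but your controls carry it too.

You are also letting one slice represent a tissue altered cell by cell. That misleads when the slice crosses patches the alteration missed, because normal cells there soften the loss. Rx-cre can do this, deleting completely in nasal retina and patchily along the dorsoventral plane, so that an essential gene looks partly dispensable.

However, the error requires progenitors that keep the protein. Yours lack it in every quadrant before they produce the cells you'll count. With uniform deletion, any consistently matched plane serves. Cut your dorsoventral sections, count at the same distances in both groups, and run the experiment as written.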